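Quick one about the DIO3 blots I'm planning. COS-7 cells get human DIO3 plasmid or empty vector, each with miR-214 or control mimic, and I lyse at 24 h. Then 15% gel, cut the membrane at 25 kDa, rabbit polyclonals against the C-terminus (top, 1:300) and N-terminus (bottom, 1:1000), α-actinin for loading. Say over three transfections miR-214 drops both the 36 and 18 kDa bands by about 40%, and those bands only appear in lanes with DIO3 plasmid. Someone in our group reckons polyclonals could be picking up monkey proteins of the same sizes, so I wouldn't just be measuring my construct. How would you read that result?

Polyclonals can certainly pick up host proteins, but your empty-vector lanes test exactly that. They contain the same COS-7 proteins, have been through the same transfection with each mimic, and are probed with the same antibodies. A monkey protein abundant enough to contribute meaningfully at 36 or 18 kDa would show up there too, and you see neither band.

To rescue the objection, DIO3 expression would have to induce host proteins that happen to cross-react at those sizes and also fall with miR-214. That is far-fetched beside the simple explanation, especially as 36 kDa is about right for full-length DIO3 and an 18 kDa band seen with the N-terminal antibody fits termination at the selenocysteine UGA codon. Both products come from the same transcript, so a similar drop in each is what you would expect if that message were repressed.

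I'd read the bands as products of your construct, and the result as miR-214 lowering both full-length and truncated DIO3 protein by about 40% relative to the control mimic.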